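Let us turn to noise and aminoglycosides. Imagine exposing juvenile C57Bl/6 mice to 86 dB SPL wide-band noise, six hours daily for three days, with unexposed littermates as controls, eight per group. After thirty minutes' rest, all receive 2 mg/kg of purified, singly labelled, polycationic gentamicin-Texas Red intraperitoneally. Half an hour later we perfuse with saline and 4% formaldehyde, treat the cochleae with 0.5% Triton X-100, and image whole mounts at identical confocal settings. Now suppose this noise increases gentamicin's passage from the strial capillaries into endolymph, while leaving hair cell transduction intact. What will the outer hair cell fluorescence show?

We can follow the tracer from blood to hair cell. Once in endolymph, it bathes the stereocilia and enters mainly through the mechanotransduction channels, driven by the positive endocochlear potential and the negative cell interior. The dye makes the molecule bulkier, but the conjugate still passes through these channels. With transduction intact, and a low dose unlikely to saturate entry, more tracer in endolymph means more in the cells at thirty minutes.

We might wonder whether Triton washes out so small a molecule and erases the difference. However, formaldehyde comes first and cross-links gentamicin's remaining amino groups to nearby proteins, so the fixed tracer stays when the membranes are permeabilised. Both groups receive the same treatment, and any modest proportional loss leaves their order unchanged. Purification also means that we are following the conjugate rather than free dye.

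Comparing matched cochlear regions, we will therefore see brighter Texas Red fluorescence in the outer hair cells of the noise-exposed mice than in those of their unexposed littermates.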